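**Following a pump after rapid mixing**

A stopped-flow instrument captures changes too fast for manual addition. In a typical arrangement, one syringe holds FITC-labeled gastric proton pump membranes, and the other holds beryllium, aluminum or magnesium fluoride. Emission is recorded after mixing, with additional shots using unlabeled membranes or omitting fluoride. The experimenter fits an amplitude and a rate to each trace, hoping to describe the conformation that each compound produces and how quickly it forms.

Fit only the beryllium and magnesium fluoride traces as conformational changes. Aluminum fluoride can quench FITC nonspecifically, overwhelming genuine signals of under 10%, however well its curve fits. Neither control exposes this, because each lacks either dye or complex.

Record true E2P by mixing to final concentrations of 5 mM MgCl₂ and 5 mM phosphate without potassium. Follow each reaction for seven half-times, and compare its signed percentage change from a buffer-mixed baseline with that of E2P. Characterize the aluminum state by structural methods or radiolabeled antagonist binding.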